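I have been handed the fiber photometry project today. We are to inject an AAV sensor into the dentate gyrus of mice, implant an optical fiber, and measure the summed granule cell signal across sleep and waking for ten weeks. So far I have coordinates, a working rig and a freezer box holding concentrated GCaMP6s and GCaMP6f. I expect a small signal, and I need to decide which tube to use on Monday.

My instinct says GCaMP6s, but strong expression in granule cells can cause generalized seizures, whichever instrument collects the light. They typically peak six to eight weeks after injection and may start by weeks two to four with fibers. I would risk describing sleep in epileptic mice.

I will take GCaMP6f, accept weaker responses, and find the lowest usable dose in implanted pilots kept all ten weeks. The evidence is limited, so I will check them and GFP controls with 24–48 hours of EEG, EMG and video weekly. Avoiding seizures comes before signal size.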